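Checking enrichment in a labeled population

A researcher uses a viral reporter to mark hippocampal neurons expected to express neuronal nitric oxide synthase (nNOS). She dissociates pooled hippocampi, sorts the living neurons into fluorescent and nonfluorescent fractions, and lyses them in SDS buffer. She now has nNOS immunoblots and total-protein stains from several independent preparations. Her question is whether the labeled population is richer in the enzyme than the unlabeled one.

Ordinary densitometry answers this question. Hippocampal nNOS can escape antibody detection in tissue fixed with 4% paraformaldehyde, probably through epitope masking, which is why cell counts in sections call for brief 1% fixation. These neurons went into lysis buffer without meeting any fixative, so that concern does not apply.

Using exposures within the linear range, subtract background from each nNOS band and divide by the total protein in its lane. Then calculate the ratio of labeled to unlabeled fractions for each preparation. Ratios consistently above one indicate enrichment.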